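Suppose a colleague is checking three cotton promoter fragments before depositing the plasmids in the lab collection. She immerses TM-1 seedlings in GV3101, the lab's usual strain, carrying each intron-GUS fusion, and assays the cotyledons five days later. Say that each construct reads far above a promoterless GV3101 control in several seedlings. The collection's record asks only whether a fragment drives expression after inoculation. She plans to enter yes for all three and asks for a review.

Activity in this assay appears when Agrobacterium delivers the construct and cotyledon cells make GUS, which converts the substrate into fluorescent 4-MU. The intron excludes expression by the bacteria, and the promoterless control shows how much signal arises without a test fragment.

The choice of strain becomes important when a promoter is hard to distinguish from that background, or when the stress of inoculation would confuse the biological question. GV3101 can give much less signal in cotton cotyledons than EHA105 or LBA4404, so a blank reading with it would be poor grounds for calling a fragment inactive. Moving to LBA4404, in turn, brings the strongest induction of the wound marker GhWRKY40.

Here, all three constructs already stand well clear of their matched control. The record also concerns expression after inoculation, so the answer is the same whether or not stress contributes to it. More signal would change none of the entries. Her routine is right for the job, and she should enter yes for all three and deposit the plasmids.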